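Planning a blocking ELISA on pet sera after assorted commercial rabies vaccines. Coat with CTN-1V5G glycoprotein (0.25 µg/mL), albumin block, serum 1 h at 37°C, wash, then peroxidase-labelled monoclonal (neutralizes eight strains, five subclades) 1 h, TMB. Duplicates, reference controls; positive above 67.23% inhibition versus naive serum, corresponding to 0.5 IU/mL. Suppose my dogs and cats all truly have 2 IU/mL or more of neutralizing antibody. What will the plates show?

Let's start with the coat and the monoclonal, since we are asking one strain's glycoprotein and one epitope to report on several vaccines. An animal could neutralize virus through other sites yet block this antibody poorly. For that to spoil the plates, though, a vaccine would have to induce very little antibody that binds at or near this site. Rabies vaccine strains have closely related glycoproteins, and neutralization across five subclades suggests a conserved epitope. The sera are polyclonal, and bulky antibodies bound nearby can also block access. With at least four times the cutoff titre, an animal would need to be underestimated roughly fourfold or more. That could happen occasionally, but it is unlikely for a whole vaccine group.

Next we consider the plastic and albumin. Adsorption can distort some glycoprotein, but strong monoclonal binding in naive wells shows that the relevant site survives. The light coat also gives serum relatively few sites to fill. Pets may have antibodies to bovine albumin from vaccines, and these could bind our blocker, but we detect only the labelled monoclonal, so they generate no colour and should obstruct little.

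Then we wash and add the conjugate. Washing could remove weak antibodies, and the monoclonal could occupy sites vacated during its hour, but mature IgG should mostly remain, and the cutoff already reflects those steps. The same wash removes haemoglobin and any serum preservative before peroxidase and TMB arrive, making interference with the colour reaction unlikely.

We should see strongly coloured naive wells and pale wells for the pets and positive reference. All or nearly all dogs and cats should exceed 67.23% inhibition and score positive, whichever commercial vaccine they received. Many will cluster near maximal inhibition, so the plates will show that they clear 0.5 IU/mL without ranking their titres well. An isolated negative would warrant a neutralization test.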